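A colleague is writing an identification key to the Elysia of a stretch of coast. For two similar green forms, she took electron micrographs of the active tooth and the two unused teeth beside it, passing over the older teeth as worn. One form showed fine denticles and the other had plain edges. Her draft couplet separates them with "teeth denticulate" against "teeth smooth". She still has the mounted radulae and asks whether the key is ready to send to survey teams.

The couplet is not ready, because "smooth" describes only three adjacent teeth. One Elysia radula can hold both states, and an old descending tooth may bear denticles when the active tooth has none. Two users could therefore key the same animal to different species.

Return to the scanning electron microscope with several adults of each form. With each radula on its side, number the teeth outward from the active tooth. Image the whole edge of every accessible, fully formed tooth in both limbs, including all the old teeth previously skipped. Score each by position as denticulate, smooth or unscorable. Tilt before accepting smooth, and count dirty, hidden or broken edges as unscorable. Report denticulate teeth over scorable teeth for each limb of each animal.

Keep "smooth" only if neither limb shows denticles, and state coverage and resolution. If both states occur, illustrate them and write "smooth or finely denticulate within one radula". The couplet must then rest on other features, such as tooth tips, pericardium or dorsal sinuses, with reproductive anatomy and DNA used to check that the forms are distinct.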